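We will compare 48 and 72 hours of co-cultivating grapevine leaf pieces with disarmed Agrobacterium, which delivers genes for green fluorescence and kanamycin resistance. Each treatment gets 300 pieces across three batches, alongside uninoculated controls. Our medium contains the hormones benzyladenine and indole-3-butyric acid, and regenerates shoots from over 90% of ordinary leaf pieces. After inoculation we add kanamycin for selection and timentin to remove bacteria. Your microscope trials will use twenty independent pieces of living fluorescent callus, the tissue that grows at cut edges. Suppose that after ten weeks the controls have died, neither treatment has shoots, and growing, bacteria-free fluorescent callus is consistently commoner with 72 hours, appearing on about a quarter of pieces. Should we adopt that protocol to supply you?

The microscope trials need twenty independent pieces of living fluorescent callus. A quarter of 300 is about 75 pieces, or roughly 25 per batch, and taking one callus from each leaf piece keeps them independent. Even if half were lost in handling, we would have nearly twice what we need. The advantage of 72 hours also holds consistently, so we are unlikely to be choosing on the strength of one lucky batch.

The absence of shoots is striking beside the 90% regeneration of ordinary leaves. That figure comes from tissue spared both infection and selection, however. Grapevine is sensitive to kanamycin, and the cells that take up genes at a cut edge need not be those able to form shoots. This would be a serious obstacle if we wanted transgenic plants. Our trials use the callus itself, so its ability to regenerate has no bearing on the supply.

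Could the fluorescence be misleading us? Transient expression fades within days to a few weeks, so it would hardly explain a signal in dividing tissue at ten weeks. Wounded or dying plant cells can autofluoresce, but this tissue is growing on kanamycin that killed the uninoculated controls. Sustained growth and fluorescence together strongly favour stable transformation. Some calli may mix transformed and untransformed cells, but we have not asked for clonal or uniformly bright material.

The remaining cost of longer co-cultivation would ordinarily be bacterial overgrowth, since an extra day lets Agrobacterium multiply before timentin is applied. That could kill tissue or contaminate our images. Here the quarter we are counting is already bacteria-free and growing, so any such losses are included in the yield, and 72 hours still comes out ahead.

Yes, we should adopt the 72-hour protocol as it stands. It produces the material the trials call for, with nearly four times the required number of independent pieces, and we can be quite confident that it will keep us supplied.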